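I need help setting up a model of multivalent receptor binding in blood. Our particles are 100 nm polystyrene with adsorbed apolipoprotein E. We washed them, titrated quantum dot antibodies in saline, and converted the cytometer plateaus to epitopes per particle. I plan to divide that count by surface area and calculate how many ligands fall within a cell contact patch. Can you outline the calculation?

Your count was obtained in saline, while your model describes blood. In 50% serum, accessible counts can be just 5–10% of buffer values, even with free target depleted and the coating intact. That could turn a predicted multivalent contact into one with hardly any available ligand.

Remeasure before modelling. Start near 10¹² particles/mL so that many particles contribute to each event, and keep concentration and settings fixed. Titrate in saline and 50% apolipoprotein E-depleted serum for an hour at 37 °C with agitation. Read unwashed, subtract background and calibrate both plateaus, allowing for serum fluorescence five- to twentyfold lower.

Check retention by washing serum-treated particles and staining in saline. Check detection by putting stained, washed particles into serum. If both give full signal and free apolipoprotein E is negligible, use the serum count:

Ligands per contact = serum count × patch area/(πd²), where d is particle diameter.

Use your measured value, because the typical reduction comes from few coatings. Antibody access only suggests receptor access, so test the prediction with receptor binding in serum.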